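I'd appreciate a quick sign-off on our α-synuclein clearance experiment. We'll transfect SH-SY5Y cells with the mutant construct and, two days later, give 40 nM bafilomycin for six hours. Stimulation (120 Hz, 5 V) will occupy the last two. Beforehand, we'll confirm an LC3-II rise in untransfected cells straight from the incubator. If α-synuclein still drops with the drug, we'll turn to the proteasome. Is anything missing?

Yes, there is a gap between your positive control and your experiment: the control leaves out the very intervention that you are investigating. Interventions can affect research tools as well as their intended targets. When that happens unseen, a failure to prevent an effect gets mistaken for evidence against a mechanism.

Your incubator cells will probably show a good LC3-II rise. In stimulated SH-SY5Y cells, however, that rise can all but vanish, while mutant α-synuclein falls by about a third despite bafilomycin. The cause hasn't been identified, and this doesn't prove autophagic clearance. It does mean that your decision rule could send you to the proteasome with autophagy still untested.

Replace the pilot with one that checks bafilomycin under stimulation. Use transfected cells, since overexpression can alter the response. At minimum, include vehicle with sham, drug with sham, and drug with stimulation, and preferably add stimulated vehicle. Don't wash the drug out, and have lysis buffer ready so that every dish is harvested as stimulation ends.

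Blot LC3-II with a loading control, using p62 only as support. First confirm the rise in sham dishes, then compare the two drug arms. If LC3-II stays elevated under stimulation, your planned interpretation is reasonable. If it sinks towards vehicle, the block is unverified, and you should keep autophagy on the list however far α-synuclein drops.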